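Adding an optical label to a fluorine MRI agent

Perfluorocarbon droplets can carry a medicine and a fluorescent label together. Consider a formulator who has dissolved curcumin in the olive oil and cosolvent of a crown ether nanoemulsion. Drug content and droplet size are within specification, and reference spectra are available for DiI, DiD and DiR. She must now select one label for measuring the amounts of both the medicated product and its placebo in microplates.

Spectra alone cannot settle this choice. They reveal whether a drug might absorb the label's light or accept its energy, but say nothing about the effects of crowding both into a thin oily layer. Curcumin illustrates the difficulty. It absorbs near 425 nm, yet lowers the fluorescence of DiD, which is excited at 644 nm. The closely related DiR is essentially unchanged. A DiD-labelled product should therefore be expected to look dimmer than its placebo, and DiR is the better first candidate. DiI's behaviour relative to a drug-free control is unestablished.

The deciding measurement uses a pair of emulsions for each label, identical in oil, cosolvent and processing and differing only in drug. After resuspension, each is read in triplicate at one gain, undiluted and through twofold water dilutions to 1:16. Relative brightness at each dilution is

R = (product − blank)/(placebo − blank).

A suitable label gives R = 1 within the variation among independent batches. Any other label requires separate calibration curves. Because the supporting evidence is sparse, the ranking should be verified for every new composition.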